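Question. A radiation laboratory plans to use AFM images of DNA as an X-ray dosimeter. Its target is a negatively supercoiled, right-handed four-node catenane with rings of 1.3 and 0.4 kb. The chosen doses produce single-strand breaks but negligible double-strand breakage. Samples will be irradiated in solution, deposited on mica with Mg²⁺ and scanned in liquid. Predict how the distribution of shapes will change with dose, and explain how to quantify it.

Model answer. Rings might be feared to break open and come apart, but that requires double-strand breaks, which are negligible at these doses. The prediction turns instead on the fact that the object carries two opposing tendencies to coil and is observed only after being flattened. If flattening largely removes the coils from one tendency, the two may roughly cancel. Abolishing that tendency then leaves the other unopposed, and the object coils more.

Negative supercoiling supplies the first tendency, and most of its plectonemic crossings are lost on Mg²⁺-treated mica. Right-handed catenation supplies the second, as positive writhe in the larger ring. Once radiation nicks that ring, it probably forms a positive loop encircled by the smaller one, although this mechanism is not independently confirmed. An assay that counted open molecules as hits would report heavy damage in the unexposed sample and apparent recovery with increasing dose.

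Clustered shapes should in fact become more frequent with dose, and open ones less frequent, because the nicked form of this catenane is the more clustered under these conditions. The trend should level off as nicking nears completion.

To quantify it, use unirradiated and enzymatically nicked catenanes as endpoints, since neither will consist of a single shape. Check with nicked and supercoiled unlinked plasmids that the imaging buffer preserves few plectonemes. Classify catenanes by their crossing regions and branches, including taut, bow-tie and unclassified forms, before any are rejected as untraceable. Plot the clustered fraction against dose, and calibrate it against nicking measured on a gel, repeating the calibration if the ring sizes or deposition cation change.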